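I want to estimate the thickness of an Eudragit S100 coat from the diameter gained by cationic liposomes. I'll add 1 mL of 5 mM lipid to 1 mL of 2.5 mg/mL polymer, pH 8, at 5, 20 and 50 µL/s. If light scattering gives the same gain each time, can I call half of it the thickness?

Your particles switch charge at different times, and a staggered switch lets opposite surfaces meet and adhere. Over your 20 to 200 seconds of addition, coated negative vesicles will probably pick up bare positive ones. Your calculation would count those attached neighbours as polymer and overestimate the coat.

Identical gains wouldn't rescue it, because slow rates can all aggregate to a similar extent. Include replicates at 250 µL/s and as one quick shot into the excess polymer, stirred at 1000 rpm. A drop in size and polydispersity would point to clusters in the slow batches. Check even your best batch by electron microscopy. If it is still clustered, try both less and more S100 before calculating a thickness: too little aggregates vesicles, but more isn't necessarily better.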